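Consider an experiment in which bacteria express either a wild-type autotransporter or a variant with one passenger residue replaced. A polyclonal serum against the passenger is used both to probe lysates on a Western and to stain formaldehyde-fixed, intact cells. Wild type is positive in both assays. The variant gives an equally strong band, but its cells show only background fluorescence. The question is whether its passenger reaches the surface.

Start from what produces each signal. A Western reports the amount of denatured protein. Staining behaves roughly as a product:

Staining ∝ amount × fraction on the surface × epitope accessibility.

A normal band fixes only the first factor, so darkness could come from either of the others. Even a polyclonal serum may recognize few epitopes on the folded, fixed passenger, and one substitution can apparently hide them all while export and function persist. Evidence for this is thin, the mechanism is inferred and its frequency is unknown. Record "not detected by this antibody", then take measurements that do not depend on those epitopes, all within one strain.

1. Exposed protein should be reachable by protease. Treat intact, unfixed cells at 10^9 cells/mL with 20 µg/mL proteinase K at 37°C, for a time that removes wild-type passenger but spares a protease-sensitive periplasmic control. Stop digestion and blot beside untreated cells. Denaturation makes the same serum usable.
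2. A tag supplies an independent epitope. Insert triple FLAG near the C terminus of both passengers, away from the substitution, and confirm unchanged expression. Co-stain for tag and passenger alongside untagged and export-defective controls. Tag signal alone indicates surface protein with hidden epitopes.
3. Release also implies export. If the passenger is normally shed, blot filtered, precipitated supernatant for correctly cleaved protein, and exclude lysis.

Exposure in one test, preferably two, means export. A defect requires expressed protein that resists shaving, shows no surface tag and is not released. Because altered folds can resist protease, it must also be digested after permeabilization. Leave conflicts unresolved.

To test the explanation for an exported but dark variant, compare limited proteolysis time courses with wild type on tag blots. Different fragments support altered conformation. Compare shed passengers on native gels with and without 10 mM DTT, since SDS gels can miss small disulfide loops. Differences surviving release implicate the protein rather than masking by lipopolysaccharide.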